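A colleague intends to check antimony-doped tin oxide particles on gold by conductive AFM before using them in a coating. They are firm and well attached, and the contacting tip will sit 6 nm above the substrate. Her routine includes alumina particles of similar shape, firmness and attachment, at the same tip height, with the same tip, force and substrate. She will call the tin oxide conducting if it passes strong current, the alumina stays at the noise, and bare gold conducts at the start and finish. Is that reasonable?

The plan is sound. A height of 6 nm would be a concern on a setup where insulators also pass current, as they can up to about 20 nm. The limit is much lower in some laboratories than in others, so each must check its own, and her alumina does exactly that. If a matched insulator stays silent under a working tip while the sample responds strongly, her setup separates the two at 6 nm. She needs no taller particles. On that outcome, she should call the tin oxide conducting.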